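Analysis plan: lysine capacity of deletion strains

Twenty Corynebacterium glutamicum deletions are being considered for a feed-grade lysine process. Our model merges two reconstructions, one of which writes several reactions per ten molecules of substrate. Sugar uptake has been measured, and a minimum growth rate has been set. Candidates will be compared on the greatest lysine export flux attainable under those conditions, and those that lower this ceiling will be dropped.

We will use ordinary flux balance analysis. The mixed conventions would matter if the objective added many fluxes together, as when minimizing total flux or departure from a parent strain. The size of each reaction's coefficients would then act as a hidden weight, and we would need an objective based on metabolite turnover.

Our objective, however, is lysine export alone. A reaction written per ten molecules simply runs at one tenth the numerical rate and moves the same material. With bounds expressed to match, the attainable export is the same, so no correction is required.

For the parent and each candidate, we will impose steady-state mass balance, measured sugar uptake, and the growth requirement. We will fix reactions lost through deletion at zero and maximize export, reporting it in millimoles of lysine per gram of dry weight per hour. Candidates will be dropped if they cannot meet the growth requirement or fall below the parent by more than solver tolerance. These values are theoretical ceilings, and actual production will be measured in fermentation.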